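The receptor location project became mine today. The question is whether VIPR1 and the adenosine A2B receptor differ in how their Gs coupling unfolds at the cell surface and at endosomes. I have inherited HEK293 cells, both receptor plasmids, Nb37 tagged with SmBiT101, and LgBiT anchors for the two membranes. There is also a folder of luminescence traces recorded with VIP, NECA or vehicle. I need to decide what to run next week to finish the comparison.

The standard move would be to call each vehicle-corrected Nb37 curve Gs coupling, but that would count Gq/11-dependent signal too. Both receptors activate both families. At the surface, I expect a short early burst from Gq/11. At endosomes, it should contribute little for VIPR1 but most of the response for A2B. No single correction factor can rescue the old traces, so I need Gq/11 blocked in all four combinations.

Roughly 24 hours after transfecting, I will wash, lift and spin the cells for 3 minutes at 500 × g. Each pellet goes into 20 mM HEPES (pH 7.4), 135 mM NaCl, 5 mM KCl, 0.4 mM MgCl₂ and 1.8 mM CaCl₂, plus 5 µM coelenterazine-h.

Next comes the step that matters most. Half of each suspension gets 1 µM YM-254890, and half gets the matching 0.1% DMSO. I will load white plates at 100 µL per well and hold them at 37°C for 30 minutes. The inhibitor stays in until the last reading.

After reading every 30 seconds for 5 minutes, I will add agonist (1 µM VIP or saturating NECA) or vehicle to wells from each half and continue for 30 minutes.

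For analysis, I will divide every well by its own baseline mean, then subtract the vehicle average from the agonist average within each pretreatment. What remains under YM-254890 is my Gs component. DMSO minus YM-254890 estimates the Gq/11 component. I want to see the complete curves before choosing integration windows.

As checks, the inhibitor should do nothing in Gαq/Gα11 double knockouts and erase any leftover response in Gαs/Gαolf double knockouts. Crosstalk could skew my subtraction, and none of this proves that Nb37 binds Gq/11, so I will write "Gq/11-dependent." My conclusions will apply to overexpressed receptors at high agonist concentrations.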